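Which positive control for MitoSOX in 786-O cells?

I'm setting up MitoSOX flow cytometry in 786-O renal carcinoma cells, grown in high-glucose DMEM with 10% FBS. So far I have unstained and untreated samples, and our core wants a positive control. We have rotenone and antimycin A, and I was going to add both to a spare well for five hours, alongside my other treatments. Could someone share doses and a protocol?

Best answer: Give the inhibitors in glucose-free medium. In glycolytic lines like yours, five hours of rotenone and antimycin in growth medium may barely move the peak, even at high doses, so a working assay looks broken. Glucose withdrawal alone also does little, but the two together can give a large increase. The likely, though untested, reason is that glucose supplies ATP and the NADPH behind antioxidant defenses.

1. Keep the cells in their usual DMEM until treatment.
2. Make glucose-free DMEM with normal glutamine and cystine. Dialyzed FBS is sensible, since 10% ordinary serum brings in about 0.5 mM glucose.
3. Add 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so try 1–10 µM too and keep the lowest dose that works.
4. Aspirate the wells, rinse twice with warm PBS, and apply this medium for 4–6 hours.
5. Stain with 5 µM MitoSOX for 30 minutes, preferably without glucose (standard HBSS contains it). Use less dye if staining isn't mitochondrial.
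6. Wash, include a spectrally compatible viability dye, and run promptly.

The evidence is limited and labs' results differ, so on your first day run vehicle and inhibitors, each with and without glucose. That tells you whether your cells need the withdrawal. Then settle on the shortest treatment that clearly shifts the live-cell median.

Watch viability, because cells rich in the cystine transporter SLC7A11 can die by disulfidptosis within 4–6 hours without glucose and may need less time. Death doesn't show that superoxide was made. To confirm specificity, overexpress SOD2, which should remove most of the induced signal.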